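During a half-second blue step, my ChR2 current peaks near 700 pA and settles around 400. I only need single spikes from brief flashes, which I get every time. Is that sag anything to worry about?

No, that sag is normal. ChR2 desensitizes during sustained light, so the current falls from an early peak to a lower plateau, and settling from 700 to 400 pA is entirely ordinary. Brief flashes use the early part of the response, and yours already give a spike every time.

Keep your current settings, with the intensity a little above what reliable firing needs. Just leave about 20 to 30 seconds of darkness after a long test step, or put it at the end of the protocol, because the peak takes time to recover.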